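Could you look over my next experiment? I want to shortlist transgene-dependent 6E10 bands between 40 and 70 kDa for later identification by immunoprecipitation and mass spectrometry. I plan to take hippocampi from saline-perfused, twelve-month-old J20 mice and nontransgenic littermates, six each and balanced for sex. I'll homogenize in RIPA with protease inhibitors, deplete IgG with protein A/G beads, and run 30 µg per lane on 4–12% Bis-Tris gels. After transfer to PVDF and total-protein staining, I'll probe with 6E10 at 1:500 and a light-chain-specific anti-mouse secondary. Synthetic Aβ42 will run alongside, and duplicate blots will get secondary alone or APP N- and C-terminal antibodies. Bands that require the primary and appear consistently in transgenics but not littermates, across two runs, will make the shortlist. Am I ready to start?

The first thing to weigh is what else runs between 40 and 70 kDa. Mouse IgG heavy chain, at about 50 kDa, could easily outshine a scarce Aβ species. However, perfusion removes most of it, and protein A/G beads bind milligrams of IgG per millilitre, against roughly micrograms at most in your lysate. Your secondary should largely ignore any remaining heavy chain, while light chain runs near 25 kDa, outside your window. Protein A/G shed from the beads could bind antibodies on the blot, but it should appear in both genotypes and so fail your criteria.

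Material is unlikely to run short. A pair of hippocampi should yield very roughly two milligrams of protein, whereas four blots run twice consume 240 µg. Sensitivity is less certain, since overexpressed full-length APP will probably be much brighter than your candidates. It runs at around 100 kDa or above, though, so a 4–12% gel should separate it adequately, and it can saturate without compromising a presence-or-absence call further down. A very rare species could still be missed, which would shorten the list without invalidating it.

Identity is the other concern. Because 6E10 recognizes its epitope in human APP and some of its fragments as well as in Aβ, a transgene-dependent band need not be an oligomer. Detergents can also create or disrupt Aβ assemblies, and RIPA leaves much plaque material insoluble. These would matter if you were claiming native oligomers, but you are only selecting bands for identification. The terminal antibodies will flag likely APP fragments, and synthetic Aβ42 will confirm that detection works. Ordinary cross-reacting mouse proteins should show up in the littermates too.

I am fairly confident that you are ready to start as planned. The remaining risk is mainly that some candidates prove to be APP fragments or too scarce to identify, and the immunoprecipitation and mass spectrometry stage is the right place to find that out.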